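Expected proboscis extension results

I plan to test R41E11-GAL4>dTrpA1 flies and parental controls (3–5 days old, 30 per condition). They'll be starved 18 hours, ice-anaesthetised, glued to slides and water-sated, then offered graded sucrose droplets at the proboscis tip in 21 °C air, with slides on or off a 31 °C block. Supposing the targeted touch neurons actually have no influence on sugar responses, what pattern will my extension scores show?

Extension will rise with sucrose concentration towards a plateau, and the R41E11-GAL4>dTrpA1 curve will match the parental curves, within sampling error, both on and off the warm block.

At 21 °C, dTrpA1 is essentially closed. Warming opens it and drives the targeted neurons, but if they have no influence on sugar responses, their firing will leave extension unchanged.

Warmth itself might make the flies somewhat more or less responsive. To mimic a neuronal effect, however, it would have to act selectively on the experimental flies. The parental controls sit on the same block after the same starvation and handling, so any such shift should appear in them too. The graded concentrations also leave intermediate responses at which a real difference could show, even if warming moves the curves.

You should therefore see a strong concentration effect, possibly a shared temperature effect, and no genotype-by-temperature interaction. With 30 flies per condition, scatter of roughly ten percentage points around mid-range response rates is ordinary.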